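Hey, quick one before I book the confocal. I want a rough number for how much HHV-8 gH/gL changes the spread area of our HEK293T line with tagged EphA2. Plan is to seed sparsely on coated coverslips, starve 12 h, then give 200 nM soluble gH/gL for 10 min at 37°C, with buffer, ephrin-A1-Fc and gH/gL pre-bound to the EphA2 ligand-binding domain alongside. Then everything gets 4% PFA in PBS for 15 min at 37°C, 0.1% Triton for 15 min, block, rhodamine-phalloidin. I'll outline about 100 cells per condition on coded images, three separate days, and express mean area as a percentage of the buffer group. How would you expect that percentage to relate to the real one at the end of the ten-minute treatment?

Following a cell from minute ten to its outline, the first place its area could change is in the fixative. Warm 4% PFA should stop edge movement within roughly a minute, which is short beside your treatment. Fixation and Triton may shrink cells slightly, but attached footprints change little, and proportional shrinkage cancels when you divide by the buffer group.

Next, the cell could leave during the washes. HEK293T cells attach loosely, and losing the most contracted ones would pull your result towards 100%. However, if the true value were 70% and you lost a tenth of the treated cells, all at 40% of control area, you would still read about 73%. Serious bias needs substantial detachment, which is unlikely on coated coverslips with gentle handling.

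Finally, phalloidin could miss some of the edge, but cortical actin tracks the boundary closely, and fine retraction fibres hold little area. Just focus at the coverslip and outline consistently.

I'd expect your percentage to sit close to the real ten-minute value, roughly within five to ten points, which is fine for your purpose. Both gH/gL and ephrin-A1-Fc will probably fall below 100%, with the pre-bound complex nearer buffer. Go ahead and book it.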